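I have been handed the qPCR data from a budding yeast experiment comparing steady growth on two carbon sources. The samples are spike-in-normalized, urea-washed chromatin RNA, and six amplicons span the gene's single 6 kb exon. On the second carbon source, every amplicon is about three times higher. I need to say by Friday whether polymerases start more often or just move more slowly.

My first thought is more initiation, since the ratio is level. Could anything be hiding a slope? That happens when amplicons lie in an intron whose excised copies linger on chromatin and decay slowly. They add signal toward the 3' end and can make a splicing change look uniform. This gene is a single exon, so nothing is excised. I have no reason to tile total RNA for a lariat correction.

I will use the usual description: signal = F × [(L − x)/v + t], where F is productive initiation rate, L − x is the distance left to transcribe, v is elongation speed and t is the wait before release. Provided that wait is appreciable and unchanged, slower elongation raises the 5' ratios most, whereas initiation raises them all equally.

I will check the controls lacking reverse transcriptase, calculate ratios for each replicate and test for a trend with position. If there is none, I will report roughly threefold higher productive initiation and state my assumption about release. Polymerase profiling can provide the usual independent check on speed.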